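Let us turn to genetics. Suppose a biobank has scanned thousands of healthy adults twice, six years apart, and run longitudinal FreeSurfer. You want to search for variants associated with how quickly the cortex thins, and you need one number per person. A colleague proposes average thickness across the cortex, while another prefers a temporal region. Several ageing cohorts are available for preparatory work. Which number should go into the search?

Choose by estimating signal and error separately, in several cohorts, because one dataset's winner often loses elsewhere. Your signal, S, is the variance of percent-per-year slopes in people scanned four or more times over more than four years. Your error, E, is half the variance of percentage differences between scans days apart. With two visits six years apart, reliability is S/(S + E/18).

Why not simply trust the average? It quiets the noise, but it flattens people's true differences by a similar factor. Expect it to match an ordinary region, or edge ahead.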